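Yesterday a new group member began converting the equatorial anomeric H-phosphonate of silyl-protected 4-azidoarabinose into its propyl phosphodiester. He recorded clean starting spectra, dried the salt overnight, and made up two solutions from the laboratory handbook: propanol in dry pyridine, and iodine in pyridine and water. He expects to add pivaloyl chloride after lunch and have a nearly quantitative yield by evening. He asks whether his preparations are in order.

Both solutions should be remade with 2,6-lutidine. During coupling or oxidation, unhindered pyridine can displace the activated anomeric group and turn a large share of this sugar into its N-glycosyl pyridinium salt. Lutidine's flanking methyl groups obstruct that substitution. The side reaction is known for the axial anomer, so the change is a precaution for his equatorial one. He should let ³¹P NMR tell him when coupling has finished, probably tomorrow, and expect to isolate about 40%. An anomeric proton–phosphorus coupling of 6–7.5 Hz will confirm that the linkage survived.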